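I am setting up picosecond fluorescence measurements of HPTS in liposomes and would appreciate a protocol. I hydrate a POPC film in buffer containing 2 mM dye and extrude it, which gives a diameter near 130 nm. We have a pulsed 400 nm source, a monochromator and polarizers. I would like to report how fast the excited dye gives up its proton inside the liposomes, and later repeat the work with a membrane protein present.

What stands out is your 2 mM loading, because in liposomes this size the inner leaflet amounts to tens of millimolar lipid. A wide lumen suggests the bulk rate of 9 ns⁻¹, but only if the dye stays evenly distributed. Plan for about half that rate, probably owing to membrane interaction.

1. Pass the liposomes through a gel-filtration column shortly before recording. This matters most, since nearly all your dye is currently outside and will swamp the slower signal.

2. Excite at 400 nm and collect the protonated band at 440–470 nm. Avoid alkaline buffer, because the trapped dye's ground-state pKa is near 7.1.

3. Fit the initial decay by reconvolution with your instrument response. Begin at 5 ns⁻¹, or 200 ps, and allow 2–12 ns⁻¹. Report an effective rate, as free and membrane-associated molecules may both contribute.

4. Analyse the recombination tail on its own. Calculate p(t) ∝ I(t)exp(t/τ), where I is intensity and τ ≈ 5.5 ns. The late log-log slope is about −d/2 for diffusion in d dimensions, although proton scavenging by buffer can distort it.

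5. Run free dye, unfiltered liposomes and filtered liposomes in the same buffer at the same pH. Only the filtered sample should be clearly slower. If it also gives 9 ns⁻¹, look for leakage or poor separation first.

6. When you add protein, use dye-loaded liposomes without it as your reference. If the question concerns proton transfer at the surface, change to a lipid-tethered derivative, since trapped dye can stay unresponsive to events there.

The 5 ns⁻¹ estimate rests on little evidence, and binding is an inference. You can test it with your polarizers by measuring anisotropy, and by varying loading and salt. Remeasure whenever buffer, pH or lipid changes, particularly with anionic lipids, which should repel HPTS.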